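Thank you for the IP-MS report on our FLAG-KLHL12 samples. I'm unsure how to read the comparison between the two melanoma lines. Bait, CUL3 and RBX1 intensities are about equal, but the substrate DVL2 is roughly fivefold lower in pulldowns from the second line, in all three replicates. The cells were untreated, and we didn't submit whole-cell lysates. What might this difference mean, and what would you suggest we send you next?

The likeliest explanation is that the second line contains less DVL2. Equal bait, CUL3 and RBX1 indicate comparable pulldowns and ligase assembly, but without lysates we can't separate abundance from binding. Alternatively, DVL2 could be degraded faster once bound, or recruited less well because of Wnt signaling differences, competing substrates or possibly a CUL3 variant that weakens substrate binding despite normal assembly.

Please send triplicate pulldowns from both lines, with DMSO or 1 µM MLN4924 for four hours to block cullin ligase activity. Include empty-vector controls and save 5% of each lysate as matched input. Before preparing these, run a DVL2 western on both lysates, since a fivefold difference there may be all the explanation you need.

Similar pulldown-to-input ratios would point to abundance, recovery with MLN4924 to turnover, and a persistently low ratio to weaker recruitment. In that last case, sequence CUL3 and DVL2, and deplete CUL3 and KLHL12 separately. DVL2 rising only in the first line would suggest the pathway is already inactive in the second.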